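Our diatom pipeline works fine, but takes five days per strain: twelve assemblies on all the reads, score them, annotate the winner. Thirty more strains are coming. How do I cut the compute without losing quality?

Stop running the full competition for every strain. Look back at your completed strains, find the one or two assembler settings that consistently win or come close, and use only those. Going from twelve assemblies to two should remove roughly 80% of the assembly work, depending on which you keep.

A consistent winner may just reflect your score: RSEM-EVAL tends to reward completeness despite heavy duplication, while TransRate favours lean assemblies even when fragmented. They sometimes agree, so check both on a few finished strains before committing. If they disagree, keep the settings with the fewest duplicated BUSCOs among those near the top for full-length proteins.

Next, normalise the trimmed reads to about 50 to 100 times coverage with BBNorm or Trinity's built-in normalisation, if you aren't already, after removing rRNA. Keep the full read set for quantification. Validate the shortened pipeline on three finished strains, ideally dissimilar ones. I'd accept it if stramenopile BUSCO completeness and read mapping stay within two or three points and the number of full-length proteins holds up.

If past winners vary unpredictably, run the comparison on 5 to 10 million read pairs and assemble only the best two at full depth, bearing in mind that subsampling can favour smaller k-mers.

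Check your logs for annotation time as well. Collapsing redundant proteins and using DIAMOND and eggNOG-mapper is much faster than BLAST plus a full InterProScan. For strains of one species, cluster proteins across strains and annotate each representative once.

Run the thirty as a job array, and reserve the twelve-way comparison for any that fall below your usual scores.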